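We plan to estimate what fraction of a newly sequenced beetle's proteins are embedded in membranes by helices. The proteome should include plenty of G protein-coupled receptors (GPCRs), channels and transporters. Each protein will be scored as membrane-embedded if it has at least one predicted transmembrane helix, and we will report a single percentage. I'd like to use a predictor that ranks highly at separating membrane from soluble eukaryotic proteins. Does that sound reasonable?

Yes, it does. Choosing by general rank causes trouble when the answer depends on exact helix counts within one family. Some well-regarded predictors miscount about half the receptors in one human GPCR set, and labs disagree about which tools do well. For that kind of work, you would use curated annotation or a consensus constrained by experiments, and test any single tool on known family members in your own pipeline.

Your rule, however, asks only whether a protein has at least one helix. A receptor given six, seven or eight contributes exactly the same amount to the percentage. The benchmark you are consulting also measures the very distinction you need, across a broad mixture of proteins. The ordinary procedure fits.

1. Keep one representative protein per gene, so that genes with many annotated isoforms don't count repeatedly. Record how you treat incomplete gene models.

2. Account for signal peptides, whose hydrophobic stretches can make secreted proteins look membrane-embedded. Use the predictor's own signal peptide model if it has one. Otherwise, identify and remove them first.

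3. Run the whole proteome with the recommended settings. Confirm that each input has an output, so that failed jobs aren't silently counted as soluble proteins.

4. Count the proteins with one or more predicted transmembrane helices, divide by the number analyzed and multiply by 100.

5. Report this as the predicted percentage of helical transmembrane proteins, along with the software version, settings and gene annotation used. That wording makes clear that lipid-anchored and peripheral proteins fall outside the total.

You have no need for a separate test of receptor helix counts. Go ahead with the predictor you chose and calculate the percentage.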